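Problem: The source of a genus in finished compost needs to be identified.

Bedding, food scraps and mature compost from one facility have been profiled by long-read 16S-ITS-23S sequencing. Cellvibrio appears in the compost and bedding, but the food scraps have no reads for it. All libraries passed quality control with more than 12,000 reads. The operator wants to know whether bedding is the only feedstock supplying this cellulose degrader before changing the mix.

Diagnosis: Naming bedding as the sole source depends on excluding the scraps, which these data cannot do. A genus can account for upward of a tenth of the bacteria and still leave no long reads. Good depth does not rule this out, and neither does detection in the other materials.

Action:

1. Classify the scrap reads before length filtering and denoising, and examine unassigned variants and related genera. An empty search leaves amplification failure possible.
2. Make the deciding measurement with different primers. Run short-read 16S on the existing extracts, alongside a known positive and extraction blanks.
3. If Cellvibrio clearly exceeds the blanks in the scraps, keep both feedstocks as candidates. If not, bound its share there using that assay's validated limit.
4. Use identical long variants in bedding and compost as support for sharing, without excluding other sources.

If retesting is impossible, report the source as unresolved and assign the scraps no maximum percentage.

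Verification: This failure is not seen everywhere, and its frequency is unknown. Process a mock containing compost isolates and confirm that each appears.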